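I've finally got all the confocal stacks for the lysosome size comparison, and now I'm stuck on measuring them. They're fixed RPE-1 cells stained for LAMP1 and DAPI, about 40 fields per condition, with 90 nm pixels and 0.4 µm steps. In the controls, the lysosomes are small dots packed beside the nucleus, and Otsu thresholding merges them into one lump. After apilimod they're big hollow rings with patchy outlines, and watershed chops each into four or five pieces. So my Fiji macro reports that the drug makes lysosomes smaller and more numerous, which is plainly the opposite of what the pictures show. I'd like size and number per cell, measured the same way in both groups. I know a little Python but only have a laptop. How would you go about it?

I'd replace thresholding with ilastik pixel classification, which runs happily on a laptop.

- Train one classifier on crops from both conditions, labelling rims and lumens together as lysosome so rings become solid. Mark the gaps between neighbours as background.
- Use one plane per cell, chosen by a fixed rule, since projections merge neighbours.
- Split objects with a distance transform watershed in MorphoLibJ, raising the dynamic setting until rings stay whole.
- Outline cells, then check about ten per condition against hand measurements. If rings still fragment, try Cellpose in 2D.

Some packed control lysosomes will be optically unresolvable, so report median diameter and count of resolvable objects per cell section, plus total lysosomal area. State that controls are undercounted, and run statistics on independent experiments.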